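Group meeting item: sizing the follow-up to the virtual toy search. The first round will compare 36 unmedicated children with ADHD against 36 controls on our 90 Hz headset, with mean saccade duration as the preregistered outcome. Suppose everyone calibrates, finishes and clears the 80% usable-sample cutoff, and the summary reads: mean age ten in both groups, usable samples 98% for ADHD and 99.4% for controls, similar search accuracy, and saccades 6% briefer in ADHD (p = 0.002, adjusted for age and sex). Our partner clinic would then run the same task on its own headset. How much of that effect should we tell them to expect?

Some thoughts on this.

Age is matched, medication is absent, and nobody drops out, so those are unlikely explanations. Similar accuracy also argues against one group abandoning the task. The usable samples look excellent too, but turned around they mean 2% missing in ADHD against 0.6% in controls, more than three times as much.

Could so small a gap produce 6%? At 90 Hz, samples are 11 ms apart, so a 55 ms saccade spans about five, and your effect is roughly 3 ms. If the detector ends an event at a missing sample, losing any of the three interior samples can turn one saccade into two short ones. An extra 1.4% of scattered loss would then create about 4% more events while removing about 1.4% of their total duration. Mean duration would fall by 5 to 6%, essentially your whole result.

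That calculation depends on the gaps being brief and the fragments being counted. If losses are mostly long blinks, or your pipeline bridges short gaps, the bias would be much smaller. The summary doesn't tell us which applies, and neither the 80% cutoff nor the small p value protects against it. Fidgeting could readily cause brief tracking losses, and the clinic's headset may handle them quite differently.

Before quoting a number, I would copy the ADHD children's gap patterns into the control recordings until total loss matches, then rerun the unchanged pipeline. The shortening that produces estimates how much tracking alone contributes.

For now, tell the clinic that none of the 6% can be counted on, and that the transferable effect could plausibly be near zero. Size the follow-up on whatever difference survives that test, using the cautious end of its confidence interval.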